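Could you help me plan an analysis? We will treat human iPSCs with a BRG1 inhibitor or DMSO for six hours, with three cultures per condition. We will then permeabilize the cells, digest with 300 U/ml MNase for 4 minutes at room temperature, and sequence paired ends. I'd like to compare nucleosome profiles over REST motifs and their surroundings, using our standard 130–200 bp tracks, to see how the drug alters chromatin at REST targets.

The choice that matters most is which fragments you count. REST sites can give central fragments of about 122–137 bp. Those overlap your standard window, so any drug effect on them would automatically be scored as a change in nucleosomes.

1. Before filtering, plot fragment length against distance from the REST motif, separately for inhibitor and DMSO. Look for a cluster over the motif that extends above 130 bp.

2. If there is one, build the flanking profiles from about 162–188 bp fragments, omitting the canonical 147 bp class. Adjust the limits to your plots and apply them equally to both conditions. These numbers rest on averaged profiles from a single iPSC line and its neural progenitors, and your line may differ.

3. Confirm that the arrays now resolve clearly from the central peak, then compare their positions between treatments.

4. Profile the central class on its own. Raising the cutoff throws out core-length reads and could hide fragile nucleosomes, so don't describe an empty center in the long track as nucleosome-free.

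5. Run H3 ChIP after both light and heavier digestion, plus REST ChIP, in cells given the same six-hour treatments. Central H3 that falls with heavier digestion suggests a fragile nucleosome. REST without H3 supports a footprint.

Why does a central peak turn up in a nucleosome track at all? MNase leaves behind whatever DNA is protected, and a length filter cannot tell what did the protecting. REST itself may be responsible, but that is unproven, and labs have reached conflicting results on whether central signal of this kind is factor or fragile nucleosome. Step 5 tests that in your cells.

If neither condition shows an overlapping cluster, use your standard tracks. If either does, report center and flanks separately, and claim that the inhibitor displaces REST only if the matched ChIP shows it.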